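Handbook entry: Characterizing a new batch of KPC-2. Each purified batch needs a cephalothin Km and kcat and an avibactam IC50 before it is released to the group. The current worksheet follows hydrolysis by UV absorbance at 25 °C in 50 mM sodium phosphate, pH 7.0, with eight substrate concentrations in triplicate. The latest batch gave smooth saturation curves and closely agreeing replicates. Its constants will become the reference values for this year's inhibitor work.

Rates measured in phosphate come from KPC-2 that is already competitively inhibited, with a Ki near 7 mM. Because Km,app = Km(1 + [phosphate]/Ki), the worksheet can inflate Km up to about eightfold. Expect the IC50 to be severalfold too high as well, while kcat barely changes.

1. Repeat the measurements in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. Keep HEPES dilute, because it also raises Km when concentrated.
2. Hold phosphate from stocks below 0.5 mM in the cuvette, which keeps the predicted bias under 10%.
3. Run saturation curves at 10, 25, 50 and 100 mM buffer. A single curve stays hyperbolic under competition and cannot expose it.
4. Bring that series to one pH and one ionic strength, using NaCl for the latter, since salt itself alters rates.
5. Compare the fitted constants. If Km climbs while kcat holds steady, the buffer is competing and should be used well below its Ki.
6. Record buffer, concentration and salt beside each reference value, because comparisons require all three to match.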